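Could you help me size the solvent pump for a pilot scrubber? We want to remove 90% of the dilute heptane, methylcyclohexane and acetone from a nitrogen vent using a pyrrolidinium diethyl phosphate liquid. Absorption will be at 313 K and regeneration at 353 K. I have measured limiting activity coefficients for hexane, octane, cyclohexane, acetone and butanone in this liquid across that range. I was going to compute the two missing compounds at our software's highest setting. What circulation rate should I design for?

Your flow will scale with the activity coefficient of the hardest compound to absorb, so settle the COSMO-RS level first. BP-TZVPD-FINE works well for ketones, alcohols and ethers, but may make alkane values, and your pump, about ten times too large. BP-TZVP would tend to undersize it. The cheapest level, BP-SVP-AM1, is likely to be closest for hydrocarbons, though still low. Reports from different labs disagree, so confirm this with your data.

1. Build the ions and solutes at all three levels, each with its own parametrization. For BP-SVP-AM1, optimize with AM1 and then run BP/SVP COSMO single points.
2. Predict γ∞ at your measurement temperatures. If the ions are separate components, halve the results unless the program has done so. A slip here can change the winner.
3. Calculate ln(predicted/measured), then its mean and root mean square separately for alkanes, cycloalkanes and ketones. Take the level with the lowest root mean square in each family. Percentage errors flatter low predictions, which can never miss by more than 100%, and a correct ranking can hide a tenfold error.
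4. Use your measured acetone values, and predict heptane and methylcyclohexane at their families' winning levels. The cycloalkane choice rests on one compound, so treat it cautiously.
5. Compare predicted and measured slopes of ln γ∞ against 1/T before modeling regeneration, because even the sign can be wrong.
6. At 313 K, calculate K = γ∞Psat/P, using the pure vapor pressure and total pressure. With clean incoming solvent, the minimum molar liquid flow is approximately 0.9KG, where G is the molar gas flow. Use the largest K and add your normal operating margin.
7. Repeat with the predicted coefficients doubled and halved, or over a wider range if your residuals require it. If doubling makes the scrubber impractical, measure the controlling hydrocarbon before ordering anything.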